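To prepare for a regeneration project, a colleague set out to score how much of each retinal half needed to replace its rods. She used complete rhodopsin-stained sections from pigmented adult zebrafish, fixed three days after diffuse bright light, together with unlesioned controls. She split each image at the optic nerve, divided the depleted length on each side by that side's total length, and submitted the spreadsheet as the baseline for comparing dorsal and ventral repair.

This baseline needs recalculating. The nerve lies in the ventral half, so central rod loss just above it is entered as dorsal even when most of it is ventral. Dividing by side length cannot correct that, and later ventral repair could be credited to dorsal retina. She should trace the entire arc, bisect its length, and measure the depleted stretch on each side as a percentage of the half arc, using one fixed threshold against controls. Recovery sections need the same treatment, and any cone subtype she adds needs its own borders.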